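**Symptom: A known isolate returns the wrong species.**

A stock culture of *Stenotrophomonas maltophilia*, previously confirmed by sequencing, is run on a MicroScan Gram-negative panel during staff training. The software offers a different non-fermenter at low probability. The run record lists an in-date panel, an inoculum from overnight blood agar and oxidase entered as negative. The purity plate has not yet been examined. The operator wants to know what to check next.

**Action:** Follow the ordinary checks for a discrepant panel. This species can be misnamed when an oxidase product reads it as positive and that result goes into the biotype code. Such cases need a reading from a different product, followed by recalculation. Here the entry was already negative, as expected for the species, so changing oxidase products would correct nothing. Examine the purity plate, confirm the stock label, and review inoculum density, incubation and well readings. Then repeat the panel from a fresh, pure subculture. If the disagreement persists, identify that subculture independently.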